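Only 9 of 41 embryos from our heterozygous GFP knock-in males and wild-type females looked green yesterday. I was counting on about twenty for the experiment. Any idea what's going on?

My best bet is that some carriers were too young or too dim to score, since paternal GFP needs time to accumulate after genome activation. Check when the embryo starts transcribing your host gene strongly, because even GFP with its own PGK promoter can stay faint until then, sometimes as late as the blastocyst. Chance is very unlikely, with a split this uneven occurring less than once in a thousand tries.

Rescore today on a glass-bottomed dish with a camera, ideally beside wild-type embryos, and exclude unfertilised or arrested ones, which inflate the dark count. Also split the numbers by sire. If one male gave no green embryos, regenotype him.

If healthy blastocysts remain dark at E4.5, PCR about a dozen. Finding carriers means late, weak or silenced expression, while finding none points to the males or poor transmission. Use the nine if their stage still suits, and collect about 90 next time until you know the cause.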